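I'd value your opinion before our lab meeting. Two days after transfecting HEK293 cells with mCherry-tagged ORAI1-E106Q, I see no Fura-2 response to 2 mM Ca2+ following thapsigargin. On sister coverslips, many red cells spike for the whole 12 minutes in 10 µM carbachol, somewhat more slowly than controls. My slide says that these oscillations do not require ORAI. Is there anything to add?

Hold that conclusion for now. Your add-back shows strong inhibition, but influx below the dye's detection limit may still replenish the stores. That explanation is an inference, and E106Q's effect varies: it largely stops oscillations in HSG salivary cells, yet can spare them in HEK293. Test your own cells as follows.

Most importantly, run control, E106Q and zero-entry cells in the same carbachol session in 2 mM Ca2+. Use ORAI triple knockouts or Gd3+-treated cells as the reference, which should manage only a few spikes. Keep mCherry brightness comparable across mutant coverslips.

Next, apply 5 µM Gd3+ to spiking mutant cells. If they stop, residual entry was probably sustaining them. End the Gd3+-free runs with thapsigargin to pair spiking with maximal entry in each cell.

Report oscillating, plateau and nonresponding fractions per coverslip, plus frequency among oscillators, because weaker entry can convert plateaus into spikes. If cells run down, repeat in 1 mM Gd3+ to block extrusion too. Recovery indicates working release and reuptake.

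For now, let the slide say, "Oscillations persist with E106Q, and their dependence on entry remains to be tested."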